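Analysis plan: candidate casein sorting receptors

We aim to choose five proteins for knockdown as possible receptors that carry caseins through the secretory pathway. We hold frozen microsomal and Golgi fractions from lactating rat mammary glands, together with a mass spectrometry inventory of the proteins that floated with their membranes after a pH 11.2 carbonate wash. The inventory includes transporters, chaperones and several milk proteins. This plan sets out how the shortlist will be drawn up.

The usual approach would rank everything in this inventory as a membrane protein. However, carbonate does not fully empty organelles packed with casein, even when supplemented with saponin, DTT and 1 M KCl. Some leftover cargo floats, so we could spend knockdowns on soluble proteins. We will therefore re-extract untreated aliquots before ranking, at 4°C with protease inhibitors.

1. Open the organelles while dissociating their casein micelles, which is the decisive step. Dilute 100 µg of protein five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Incubate for 30 minutes.
2. Centrifuge for one hour at 110,000 g and retain the supernatant. Wash the pellet for 15 minutes in 10 mM HEPES pH 7.4, then recentrifuge.
3. Resuspend in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA. Mix with 1.5 ml of 80% sucrose in the same buffer, then overlay with 2 ml of 40% and 0.5 ml of 10% sucrose.
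4. Centrifuge for 15 hours at 35,000 g. Collect 1 ml fractions from the top, treating the first three as membranes.
5. Blot the supernatant, fractions and pellet alongside an unpermeabilised control. Accept a preparation if calnexin floats, essentially all protein disulfide isomerase is released, and β-casein is undetectable in the gradient. Some αs1-casein should still float.
6. Repeat the mass spectrometry on accepted membranes, and shortlist from the proteins consistently retained.

Support for this buffer is qualitative and limited to rat tissue, and other cargo needs validation, so we will confirm each candidate by blotting after both treatments. Retention will not establish whether a candidate binds lipid or another protein, and release will not exclude weak binding in the cell.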